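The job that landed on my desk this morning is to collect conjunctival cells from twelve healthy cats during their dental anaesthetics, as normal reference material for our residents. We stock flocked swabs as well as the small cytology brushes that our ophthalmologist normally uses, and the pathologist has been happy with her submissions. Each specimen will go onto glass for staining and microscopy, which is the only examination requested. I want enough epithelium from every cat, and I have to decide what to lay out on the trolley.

Is there any reason to give up the usual brush? There would be a question if I were collecting for PCR. On healthy feline conjunctiva, a small flocked swab can deliver several times more host DNA than a cervical brush. Scraping is only one contribution to that yield, alongside reaching the mucosa, holding the cells and giving them up during extraction.

But these specimens are going onto glass. Nothing will be extracted, and what counts is a readable layer of intact cells. A ranking by DNA yield does not tell me about that, and our brush already makes slides that the pathologist can read. I will use it in the ordinary way.

1. I will confirm the owner's consent and examine each cat's eyes, leaving out any animal with redness, swelling or discharge, since these slides must represent normal tissue.
2. I will label clean slides in pencil with the cat, the eye and the date, and arrange to sample just before eye lubricant is applied, because it can obscure the cells.
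3. I will evert the lower lid and turn a fresh brush gently against the conjunctiva, keeping clear of the cornea. The eye can then be lubricated.
4. I will immediately roll the brush lightly along the slide, without scrubbing, so that the cells spread thinly and stay whole.
5. I will air-dry the slides, keep them away from formalin fumes and apply our routine Romanowsky stain.
6. I will look at the first slide straight away for plentiful, well-spread epithelial cells with intact nuclei, and adjust my pressure if they are sparse or broken.
7. I will send the set to the pathologist with a note of the site and the collection device.

This job needs no device comparison or host-gene assay. The brushes go on the trolley.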